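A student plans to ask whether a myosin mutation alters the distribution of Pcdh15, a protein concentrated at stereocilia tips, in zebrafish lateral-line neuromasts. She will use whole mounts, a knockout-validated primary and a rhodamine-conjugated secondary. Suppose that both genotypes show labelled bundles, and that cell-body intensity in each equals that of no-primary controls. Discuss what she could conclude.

Model answer: Cross-reactivity is the obvious doubt, but the antibody has been validated against a knockout.

The weakness is that one measurement is at baseline in the reference group. An assay cannot rank two quantities that are both too small for it to detect, and proteins on their way somewhere are often that scarce.

She could conclude that some Pcdh15 reaches mutant bundles. She could not call its distribution unchanged, since the cell bodies, which make the protein, might have lost most of their share without looking different.

For Cdh23 in the ear, conjugated secondaries can miss a wild-type cell-body pool that amplification reveals. Whether Pcdh15 behaves likewise needs testing. She should compare her stain in wild type with biotinylated secondary at 1:250, avidin-biotin-peroxidase complex, and fluorescent tyramide at 1:50 for roughly 20 minutes. Amplification raises background, so the knockout and no-primary controls need repeating. If a specific pool appears, she should develop both genotypes identically, short of plateau, and compare their cell bodies separately from their bundles.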